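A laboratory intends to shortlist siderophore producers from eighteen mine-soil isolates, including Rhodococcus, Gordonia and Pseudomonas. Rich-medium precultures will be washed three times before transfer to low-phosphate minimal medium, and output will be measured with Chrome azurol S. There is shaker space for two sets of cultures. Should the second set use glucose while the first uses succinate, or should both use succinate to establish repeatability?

Iron carried over from the rich medium is a natural concern, but the three washes deal with it. More consequential is that dissimilar candidates might all face a single test condition. Each score then mixes ability with suitability, and repetition cannot separate them. The photocatalyst deazaflavin, for example, is underrated in the DMSO-rich solvent chosen to dissolve its competitors, because it reacts with that solvent and decomposes faster.

Here succinate is the shared condition. A Rhodococcus capable of hundreds of micromolar on glucose can make almost nothing on it, and a duplicate set would merely lend confidence to a mistaken rejection.

The laboratory should use both substrates, since either alone can hide a strong producer. Glucose does so for Pseudomonas resinovorans. Grow one set on 20 mM glucose and one on succinate, and try benzoate when space permits. On several isolates, also test full phosphate, about 70 mM, as one-tenth strength can reduce titer nearly threefold. Control its interference by diluting supernatants and medium blank fivefold in water. Sample on days 3, 5 and 9, and shortlist by the best titer that each isolate reaches.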